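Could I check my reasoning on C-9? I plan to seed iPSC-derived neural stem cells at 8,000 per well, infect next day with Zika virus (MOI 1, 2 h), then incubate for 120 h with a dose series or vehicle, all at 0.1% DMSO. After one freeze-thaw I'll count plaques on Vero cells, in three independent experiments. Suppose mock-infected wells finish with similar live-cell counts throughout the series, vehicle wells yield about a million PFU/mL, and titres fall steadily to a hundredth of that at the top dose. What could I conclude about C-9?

My first thought is that a compound can lower virus yield simply by poisoning the cells that make it. To explain a hundredfold fall that way, I would need most of the cells to be lost or severely impaired. Yet the mock-infected wells finish with similar live-cell counts across the series. Over 120 hours, these dividing cells should reveal growth arrest as well as killing, so general toxicity is a poor explanation. A subtler change in host metabolism remains possible, but if it restricts the virus while the cells grow normally, I would count that as host-directed antiviral activity.

Next I wonder whether C-9 carried over in the lysate could suppress plaques on the Vero cells. Even the top-dose samples contain about 10,000 PFU/mL, so I would be counting them at roughly a hundredfold dilution, with further dilution under the overlay. The compound would have to work far below the top dose to matter, and the steady decline across the series makes that unlikely to account for the result.

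I also consider what the harvest represents. Freezing and thawing the culture pools released virus with infectious virus still in the cells. Any loss from that single cycle should be proportionally similar across wells, leaving the ratio intact. Five days also allows several rounds of infection, so a modest effect per round could accumulate into a large final difference. That limits what I can say about mechanism, but the reduction is still real.

I would conclude that C-9 inhibits production of infectious Zika virus in these neural stem cells in a dose-dependent way, by about two logs, or 99%, at the top dose, without detectable loss of uninfected cells. You can fit an EC50 for these conditions and report the CC50 as above the highest concentration tested. The target and the affected stage of infection remain open.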